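In bacteria above about 70% GC, hybrid assemblies built from short reads first can miss whole biosynthetic gene clusters, even with deep PCR-free Illumina libraries and ample long reads. They can be over a tenth shorter than a long-read assembly. Hybrid SPAdes and Unicycler use long reads mainly to resolve a short-read graph, so supplying long reads does not guarantee completeness, and searching only the hybrid can give false absences.

Poor Illumina coverage at extreme GC is a possible cause, but the assemblers may instead be collapsing or discarding repeats. The advice holds either way.

Before calling anything absent, assemble the long reads alone, aiming for at least 40–50× coverage, or about 70× at high GC. Remove reads under 500 bases or below mean quality 9, assemble with Canu, and polish with short reads using Pilon. Short-read polishing matters with older nanopore chemistry, but adds little with R10.4 reads at about 40× or more. It cannot correct regions lacking uniquely mapped short reads, so frameshifts in recovered clusters may be errors. Long-read assemblies can also miss a cluster call or small plasmid, so annotate both assemblies. Match clusters by nucleotide alignment, since base errors can hide protein matches.

Results differ between labs, so check your strain's hybrid for missing sequence before trusting its gene content. Align the assemblies, discounting duplicated ends and contaminants. If the hybrid lacks regions that long reads cover continuously, use the long-read assembly plus any read-supported sequence unique to the hybrid. Otherwise, keep the hybrid. Because both could miss a cluster, also map raw long reads to a close relative carrying it. Coverage throughout indicates presence. No cluster-specific coverage despite well-covered flanks, ideally joined by reads, supports absence.

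Cluster loss is established in Pseudonocardia near 73% GC with older nanopore reads, although its frequency is uncertain. Hybrids also come out shorter in Flavobacterium near 31% GC with PCR-based libraries. However, hybrids can be nearly complete at 30–68% GC, though even these can lose part of an integron.

A Unicycler hybrid remains a good choice for contiguity when the long-read DNA is fragmented, and for accurate gene models in single-copy regions. An intact cluster in the hybrid is enough to show presence. Write "absent" only when both assemblies and the raw long reads agree. If a missing cluster remains unresolved, write "not detected in this assembly" and name the method.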